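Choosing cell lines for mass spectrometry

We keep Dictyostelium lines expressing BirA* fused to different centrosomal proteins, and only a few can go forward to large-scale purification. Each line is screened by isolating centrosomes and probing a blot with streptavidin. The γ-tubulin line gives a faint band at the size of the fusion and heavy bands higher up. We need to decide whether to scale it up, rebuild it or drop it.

Do not choose lines by fusion band strength alone. Signal roughly equals amount near the ligase × proximity × ability to accept biotin. Dictyostelium γ-tubulin accepts biotin poorly, even while its attached ligase strongly labels neighboring scaffolds.

1. Run a ligase-only control, because natural carboxylases near 77 and 80 kDa persist in centrosome preparations.
2. Confirm centrosomal localization, since a misplaced fusion labels the wrong neighbors.
3. Cut one broad blot into strips, probe separately with streptavidin and antibodies against γ-tubulin, CDK5RAP2 and CP148, and realign them. This distinguishes absent proteins from unlabeled ones.
4. Scale up if the fusion localizes and labels other proteins above background, because those are what you will purify. If nothing is labeled, check expression, ligase activity and biotin supply.
5. Before excluding any expected partner from the final list, make it the bait. Weak labeling of itself and its endogenous copy, alongside strong labeling of the original bait, suggests a nearby poor substrate. Two negatives settle nothing.

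The γ-tubulin evidence is qualitative, so set no numerical cutoff and assess other baits individually.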